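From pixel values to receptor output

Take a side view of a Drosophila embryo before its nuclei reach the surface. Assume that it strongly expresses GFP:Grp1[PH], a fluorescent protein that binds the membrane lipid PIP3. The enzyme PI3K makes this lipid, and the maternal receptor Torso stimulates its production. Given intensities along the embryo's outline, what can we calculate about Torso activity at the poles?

A pixel collects light from free sensor and from sensor bound to whatever membrane it contains. Approximately,

I = F + M × (T + U),

where F is free sensor, M is membrane amount, and T and U are Torso-dependent and Torso-independent binding per unit membrane.

Equating bright poles with large T assumes that the other terms are uniform. That assumption fails in early Drosophila embryos, where the strongly expressed sensor is enriched at both poles without maternal Torso. Which term is responsible is unresolved.

The equation dictates the controls. First set T to zero by using torso mutant mothers, and image their embryos beside wild type before cycle 9 at identical settings. If enrichment vanishes in your line, use that view.

Otherwise, estimate M in the mutants with a membrane marker. If it shows the same enrichment, normalize, since (I − F)/M then estimates U. Reduce PI3K as well, because a falling ratio suggests that U includes real PIP3. If neither test accounts for the signal, try less sensor or another one. Assign to Torso only what changes when Torso is removed.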